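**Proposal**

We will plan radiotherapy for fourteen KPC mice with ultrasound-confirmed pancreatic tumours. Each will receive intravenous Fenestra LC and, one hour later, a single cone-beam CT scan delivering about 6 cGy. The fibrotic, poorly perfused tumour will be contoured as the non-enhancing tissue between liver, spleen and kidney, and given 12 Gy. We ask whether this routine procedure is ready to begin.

**Review**

Added radiation from imaging is the customary objection, but 6 cGy is negligible beside 12 Gy.

My concern is that a tissue with restricted delivery is classed as negative after one short wait. Small gains add up, and an early cutoff hides where they lead. In phage selection, rare sugar-binding proteins can seem absent after three rounds of enrichment and yet emerge after eight.

Here the hour is the truncated selection, and tumour contrast is what has yet to build up. The scan will mainly show vessels, leaving tumour hard to separate from bowel, so the contours could miss cancer or take in healthy gut.

Please revise the timing. Although it targets liver, Fenestra LC gradually enters KPC tumours, which at 24 hours are unevenly bright, with some areas comparable to liver. Inject the supplier's dose a day before planning. Contour the patchily enhanced mass with its darker regions, using liver and spleen as positive references and kidney as the low one. Because the support is qualitative and the mechanism unknown, confirm enhancement in a few of your known tumours before treating the cohort.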